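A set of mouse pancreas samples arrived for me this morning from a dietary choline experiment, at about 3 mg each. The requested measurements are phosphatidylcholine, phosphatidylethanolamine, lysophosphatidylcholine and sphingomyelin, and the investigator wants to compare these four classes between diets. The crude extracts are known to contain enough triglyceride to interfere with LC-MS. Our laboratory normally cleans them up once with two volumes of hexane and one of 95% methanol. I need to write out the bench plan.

Before copying the usual recipe, I should consider whether anything on the request could leave with the fat. That becomes a problem when free ceramides are wanted. Water in the methanol shifts them toward hexane, and 5% can cost more than half the signal obtained with anhydrous methanol. Cholesterol and diacylglycerols are also liable to split between the layers. For a ceramide assay, I would cut the water to 2%.

This request contains only four phospholipid classes. All of them favor methanol from 0% through 5% water, and water either makes little difference or helps slightly. Sphingomyelin has a ceramide backbone, but its phosphocholine head group keeps it with the other phospholipids. The usual 95% methanol is therefore appropriate, and I will go ahead with it.

1. I will add an internal standard for each of the four classes to the tissue, then extract the lipids and dry them.
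2. I will prepare one bottle of methanol containing 5% water by volume and use it for both diet groups.
3. Each dried extract will receive 1 mL of that mixture and 2 mL of hexane.
4. I will vortex each tube three times for 30 seconds, then centrifuge for five minutes.
5. I will lift off the upper hexane layer, which holds most of the triglycerides and cholesteryl esters.
6. I will dry the lower layer under nitrogen at 30°C and reconstitute it in our injection solvent. With the fat removed, it should need less dilution than crude extract.
7. I will quantify each class against its own standard and compare the diets.

As routine quality control, I will put a pooled sample through the same steps and confirm that the standards are recovered and the triglyceride signal is acceptably low. Nothing in this panel calls for changing the water content or adding a back-extraction.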